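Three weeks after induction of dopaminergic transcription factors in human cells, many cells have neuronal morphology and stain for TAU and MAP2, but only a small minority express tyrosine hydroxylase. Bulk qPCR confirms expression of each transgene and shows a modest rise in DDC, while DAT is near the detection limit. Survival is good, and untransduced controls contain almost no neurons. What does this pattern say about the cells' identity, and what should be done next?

The cells are most likely induced neurons with incomplete dopaminergic specification. TAU, MAP2 and the negative controls support real neuronal conversion, but DDC is not specific to dopamine neurons, and even TH alone does not establish midbrain identity. Low DAT is unsurprising at three weeks because it appears late.

The leading explanation is that few cells receive every factor at an adequate dose. ASCL1, if used, can make neurons by itself, and bulk qPCR cannot show co-expression. Next come insufficient midbrain patterning or a medium unsuited to the starting cell, followed by simple immaturity.

The quickest test is to co-stain existing wells for TH with NURR1, LMX1A or their tags, and separately with FOXA2. If TH is confined to the few cells expressing all the factors, improve delivery by retitring the viruses and using a polycistronic or selectable vector. Also try two- to threefold more NURR1 and LMX1A relative to the proneural factor. If many cells express everything but lack TH and FOXA2, add FOXA2 to the cocktail, and separately test SHH (100 to 200 ng/mL) with FGF8b (100 ng/mL) during the first two weeks. REST knockdown is worth including for adult starting cells.

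If you started from glial progenitors, check the medium before changing vectors. NDiff227 and CHIR99021 can hold TH down while TAU looks normal, so try Neurobasal/B27 with your usual growth factors and no CHIR99021, SMAD inhibitors or valproate. Adult fibroblasts benefit from CHIR99021 and SMAD inhibitors, so keep those and try 1:1 DMEM/F12 and Neurobasal with N2, without valproate. Lines may differ, so run your current medium alongside.

Meanwhile, keep sister wells until weeks five to seven in BDNF and GDNF (20 ng/mL each), ascorbate (200 µM) and db-cAMP (0.5 mM). A rising TH fraction points to immaturity, whereas a flat one means that waiting is unlikely to help. Count TH-positive cells per MAP2-positive neuron and per well, with a known positive staining control.

Before calling them midbrain dopamine neurons, look for TH alongside endogenous FOXA2, EN1 or PITX3, then VMAT2 and evoked dopamine release, ideally after transgene withdrawal. Primers against untranslated regions absent from the vectors will distinguish endogenous expression. If two rounds of optimisation bring little improvement, floor-plate differentiation of pluripotent cells is the more dependable route.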